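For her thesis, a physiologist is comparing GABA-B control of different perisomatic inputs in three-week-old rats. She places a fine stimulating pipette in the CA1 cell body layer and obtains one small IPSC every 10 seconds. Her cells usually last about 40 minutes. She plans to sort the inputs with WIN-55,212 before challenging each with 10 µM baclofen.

**1. Which step matters most?** She should end the 1 µM WIN application after 2 minutes, plateau or not, while perfusing submerged 300 µm slices at 10-12 ml/min and about 32 °C. The customary ten minutes or more leaves this fat-soluble agonist acting during the baclofen test, and an antagonist would itself occupy CB1 receptors. After the short exposure, about 5 minutes of WIN-free solution can restore transmission.

**2. How can she interpret so brief a response?** She averages the trials spanning the dip, failures included, and asks whether that mean lies below those of equally long baseline segments. Sensitive inputs keep roughly 60% of their amplitude, though they vary widely. This sorts inputs but probably understates full CB1 inhibition.

**3. What must she confirm before trusting the baclofen result?** The mean must first have settled back within its starting range. Otherwise, she keeps washing or rejects the cell. Reversibility is only sparsely documented, and some receptors could still hold drug, so she should include baclofen-first recordings if receptor interactions concern her.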